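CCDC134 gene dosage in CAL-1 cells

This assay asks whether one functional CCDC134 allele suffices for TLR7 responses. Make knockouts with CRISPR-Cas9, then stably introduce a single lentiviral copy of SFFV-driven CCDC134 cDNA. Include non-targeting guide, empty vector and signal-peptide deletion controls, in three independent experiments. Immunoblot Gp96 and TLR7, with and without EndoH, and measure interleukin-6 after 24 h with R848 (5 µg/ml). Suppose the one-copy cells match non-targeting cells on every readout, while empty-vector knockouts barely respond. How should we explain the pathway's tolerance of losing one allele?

The inference depends on one lentiviral copy making about as much protein as one native allele. A heterozygote without compensation would make roughly 50% of the normal amount. Your construct uses SFFV, a very strong promoter in blood-derived cells, and lacks the gene's own regulatory sequences. As a rough estimate, a modestly expressed gene yields tens of transcripts per cell, whereas an SFFV integrant can yield hundreds or more. The rescued cells could therefore have several times to tens of times the wild-type protein level. Integration site and silencing add variation, but are unlikely to bring expression down to half of normal. None of your controls measures this.

Saturation is a second concern. R848 at 5 µg/ml is about 16 µM, probably near the top of the response curve, and 24 hours of interleukin-6 accumulation could hide a twofold change in functional receptor. The Gp96 and TLR7 blots partly cover that weakness, but they too will look normal if CCDC134 is in excess.

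Your result would show that CCDC134 is needed for the response and that the cDNA rescues the knockout, most likely through overexpression. It would not show tolerance of losing one allele, so there is no tolerance to explain yet. Spare capacity in Gp96 maturation is plausible, but a haploinsufficient gene would give the same rescue.

To test dosage, make several clones with one disrupted and one intact endogenous allele, confirming the locus copy number in CAL-1 first. Quantify CCDC134 protein in those clones, the parental cells and your rescue line against a lysate dilution series. Then repeat the EndoH blots and titrate R848 from roughly 0.05 to 5 µg/ml, including a 4 to 6 hour sample. Normal responses at about half the protein would support spare capacity, while near-normal protein would point to compensation by the remaining allele.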